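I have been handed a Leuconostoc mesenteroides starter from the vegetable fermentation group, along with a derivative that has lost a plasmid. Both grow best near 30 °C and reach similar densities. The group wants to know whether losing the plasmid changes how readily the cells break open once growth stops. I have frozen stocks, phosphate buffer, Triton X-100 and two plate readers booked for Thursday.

Triton would speed things up, but by permeabilizing membranes it could erase the difference I am after. Plain buffer at 30 °C might leave both strains nearly intact. I will therefore split washed cells from three independent cultures per strain four ways: 30 and 37 °C, each with and without 0.05% Triton. Warm, detergent-free buffer will be a main comparison. Within each condition I will compare percentage loss of blank-corrected OD600 against culture variation. This reasoning comes from one lactococcal family, so I must check that warming increases lysis here.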